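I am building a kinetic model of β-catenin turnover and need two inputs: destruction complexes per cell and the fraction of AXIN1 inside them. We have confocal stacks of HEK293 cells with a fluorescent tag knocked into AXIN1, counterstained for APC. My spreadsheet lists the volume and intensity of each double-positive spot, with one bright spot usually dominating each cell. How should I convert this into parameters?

Hold off on fitting until you know what that dominant spot is. HEK293 cells carry adenoviral E1B-55k, which draws AXIN1, APC, DVL2 and tankyrase into a perinuclear aggregate, usually single and 1–4 µm wide. A knock-in offers no protection. Nobody knows whether this aggregate degrades β-catenin, so your model could assign most turnover to the wrong compartment.

1. Image fresh coverslips with an E1B-55k co-stain. Findings differ between labs, and position cannot identify the body, so establish its frequency yourself.
2. Build a three-dimensional E1B-55k mask and fill its holes, since the protein forms a shell. Label overlapping spots as E1B-associated.
3. Exclude those before thresholding dimmer foci. Tabulate aggregate, focal and diffuse AXIN1 for at least 100 cells per condition.
4. Repeat with two independent E1B-55k siRNAs and a control, verifying depletion by immunoblot at about 72 hours.
5. Take final parameters from a WNT-competent line without E1B-55k, because masking cannot release trapped protein.

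Even then, treat the count as uncertain. Native complexes may be too small for confocal imaging to resolve.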